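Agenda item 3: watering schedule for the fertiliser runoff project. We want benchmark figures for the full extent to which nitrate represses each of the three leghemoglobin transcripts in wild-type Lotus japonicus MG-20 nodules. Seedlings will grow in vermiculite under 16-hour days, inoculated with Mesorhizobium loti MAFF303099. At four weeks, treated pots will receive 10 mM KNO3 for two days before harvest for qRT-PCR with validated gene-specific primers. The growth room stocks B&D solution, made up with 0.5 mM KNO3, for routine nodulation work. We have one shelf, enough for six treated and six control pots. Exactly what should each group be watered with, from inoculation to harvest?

The full extent of repression is a ratio whose reference must be unrepressed expression. Any nitrate given to the controls therefore enters directly into the benchmark. The stock's 0.5 mM KNO3 is low enough to permit good nodulation, but that does not establish that leghemoglobin transcription is unaffected. Nitrate signalling operates at submillimolar concentrations, and four weeks of watering would renew the exposure continually. The risk is a partly lowered baseline, which would understate repression, perhaps unequally among the three genes. Nothing in a two-group comparison would reveal it.

Omitting nitrate could instead leave plants short of nitrogen. However, MAFF303099 is an effective partner for MG-20, so seed reserves bridge the early lag and fixation should support growth well before four weeks. Somewhat smaller plants will still supply enough nodules for qRT-PCR. Both groups need the same history, so that their nodules are comparable when treatment begins.

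The treatment also adds potassium and osmotic load. Equimolar KCl matches both, and two days of 10 mM chloride is unlikely to disturb the nodules appreciably. Solution retained in vermiculite would dilute a light application, but watering to free drainage overcomes this. Six pots per group is adequate for large expression changes, whereas dividing the shelf to include a low-nitrate group would weaken the comparison actually required.

Water all twelve pots with nitrogen-free B&D, prepared without the stock's 0.5 mM KNO3, from inoculation to four weeks. For the final two days, water daily to free drainage with that solution plus 10 mM KNO3 for the six treated pots, and plus 10 mM KCl for the six controls. Repression by the routine stock is an unproven risk, but this schedule reliably removes it.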